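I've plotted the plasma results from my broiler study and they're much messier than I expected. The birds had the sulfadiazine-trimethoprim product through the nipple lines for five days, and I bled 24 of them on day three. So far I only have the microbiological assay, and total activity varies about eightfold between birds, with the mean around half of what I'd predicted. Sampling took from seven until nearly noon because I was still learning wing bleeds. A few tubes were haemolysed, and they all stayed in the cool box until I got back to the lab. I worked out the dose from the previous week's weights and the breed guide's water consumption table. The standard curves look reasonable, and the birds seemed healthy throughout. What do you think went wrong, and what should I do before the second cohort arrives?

My best bet is that uneven drinking and the long sampling window caused the scatter, with underdosing lowering the mean. I'd check these in order:

1. Plot activity against bleeding order. Birds drink heavily after lights-on, disturbance interrupts drinking, and chickens clear trimethoprim quickly. A trend would implicate timing. Next time, get help and bleed small groups within 30 minutes each, at fixed times after lights-on, with water available.

2. Recalculate the dose from actual weights and water use, if recorded. Young broilers can gain 50% or more in a week, and intake tables are approximate. For cohort two, weigh birds, meter water and adjust daily.

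3. Have the remaining plasma assayed for each drug by LC-MS/MS or HPLC. The drugs act synergistically and their ratio changes after dosing, so a bioassay can mislead despite good standard curves. Keep aliquots at minus 80 °C meanwhile.

4. Run the medication system before the birds arrive, measuring both drugs in the stock and at the first and last nipples. Low results would send you to stock solubility, pump calibration or line priming. If you use a concentrated stock, even one that looks well mixed, the poorly soluble trimethoprim may drop out while the sulfonamide arrives on target. If only trimethoprim is low, try a weaker stock at a higher pump setting and assay again.

Haemolysis and a few chilled hours are unlikely to explain eightfold variation, but replot without those tubes. If you need tightly defined exposure, gavage a small reference group at a known dose, since water medication always gives some scatter.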